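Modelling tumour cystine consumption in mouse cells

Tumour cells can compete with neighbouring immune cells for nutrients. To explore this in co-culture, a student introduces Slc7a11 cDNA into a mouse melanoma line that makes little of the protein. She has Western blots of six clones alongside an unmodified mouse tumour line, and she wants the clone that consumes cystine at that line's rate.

The right clone will probably have a darker band than the reference. Added SLC7A11 tends to transport less cystine than an equal amount of native protein, probably because other transporters compete for SLC3A2, its escort to the membrane. She should therefore assay labelled cystine uptake in unstressed clones and reference cells side by side, within the linear range, subtract background and divide by cell number. The closest rate identifies her clone, however heavy its band. This shortfall is known from only a few tagged lines, so plotting uptake against band intensity will show whether her mouse cells share it.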